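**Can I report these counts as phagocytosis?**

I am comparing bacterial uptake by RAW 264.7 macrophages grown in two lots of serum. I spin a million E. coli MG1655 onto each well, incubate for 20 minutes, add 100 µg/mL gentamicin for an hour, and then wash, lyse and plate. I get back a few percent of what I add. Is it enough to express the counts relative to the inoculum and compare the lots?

**Best answer:** Yes. Such counts mislead when bacteria surviving outside the cells rival the number inside. That is a real risk with Bordetella bronchiseptica, where a 30-minute treatment can take about 1 mg/mL, recovery may be just 0.01%, and spinning hastens damage to the macrophages. You have MG1655, a noncytotoxic laboratory E. coli that your ordinary dose kills readily in an hour, and your signal is hundreds of times higher. Keep the dose and the spin. Calculate 100 × recovered colony-forming units / input colony-forming units, and compare the lots across independent experiments.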